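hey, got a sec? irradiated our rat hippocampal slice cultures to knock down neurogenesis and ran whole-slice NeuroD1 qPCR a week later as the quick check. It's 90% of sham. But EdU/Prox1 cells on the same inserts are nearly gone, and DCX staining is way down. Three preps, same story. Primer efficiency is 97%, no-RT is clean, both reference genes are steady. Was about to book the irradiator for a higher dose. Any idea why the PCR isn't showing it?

Don't book the higher dose. Your irradiation looks to have worked, and whole-slice NeuroD1 is just a poor reporter of it. In mouse slice cultures it can stay flat while new neuron production collapses, and your rat slices are probably doing the same. EdU/Prox1 and DCX agree across three preps, so more radiation would mostly add tissue damage and inflammation.

There are two explanations worth considering, and the first is much likelier:

1. Most of the transcript comes from cells you didn't kill. NeuroD1 persists in mature granule cells and pyramidal neurons, which are relatively radioresistant and far outnumber the newborn cells. Maturing granule cells may also fail to turn it down in culture, though that's uncertain. If the newborn population supplied a tenth of the signal, removing it entirely would give you exactly 90%. That's only about 0.15 cycles, well within qPCR noise.

2. Your shams may have little neurogenesis left by harvest. It can fall steeply within the first week in culture, which shrinks the difference available to detect. If sham DCX cells are sparse compared with freshly cut slices, irradiate and sample earlier.

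To check, stain a spare sham and irradiated slice for NeuroD1 with DCX and NeuN. I'd expect the bright NeuroD1 cells along the inner edge of the granule layer to disappear while weaker staining in mature neurons remains. If you've got tissue to spare, running qPCR on dentate and CA regions separately will show how much signal comes from outside the niche.

For a quick check in future, try Dcx first, then Hes5 or Tbr2 (Eomes), on the cDNA you already have. See whether they track your counts, since a marker that works in untreated slices can mislead after a treatment. Dcx may fall less than the staining suggests because young postnatal neurons elsewhere also express it, and Tbr2 may be near the detection limit, so pool a few microdissected dentates if needed. Skip Prox1 as a PCR marker, since mature granule cells express it too. If none works, use a two-hour pulse of 10 µM EdU on one spare insert per group and count within the dentate.

If your experiment runs for several more weeks, repeat that pulse at the endpoint, since surviving progenitors can partly recover.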